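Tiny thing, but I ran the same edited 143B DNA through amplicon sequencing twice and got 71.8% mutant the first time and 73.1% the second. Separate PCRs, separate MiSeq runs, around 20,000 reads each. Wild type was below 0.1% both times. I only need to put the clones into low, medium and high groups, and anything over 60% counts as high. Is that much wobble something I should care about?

No, a difference of 1.3 percentage points is normal for separate PCRs and MiSeq runs, and both results are well above your 60% cutoff. Call the clone high and carry on. One measurement is enough for the others, with a repeat only for any that land within about three points of a group boundary.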